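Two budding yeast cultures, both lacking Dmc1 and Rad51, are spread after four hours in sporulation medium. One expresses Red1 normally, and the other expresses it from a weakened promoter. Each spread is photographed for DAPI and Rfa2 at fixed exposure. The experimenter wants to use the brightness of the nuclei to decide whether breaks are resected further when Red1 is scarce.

After background subtraction, nuclear brightness is T = F + C, where F comes from chromosomal foci and tracks and C from large RPA clumps in DAPI-poor regions. Clumps occur in rad50S cells, which cannot resect their breaks, so C does not report resection. They become commoner with less Red1, so C cannot be assumed to cancel between strains.

Therefore, score clumps separately and measure F on chromatin outside them. This precaution is unvalidated, so check that F approaches baseline in matched rad50S strains, and establish tract length by hotspot Southern blot.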